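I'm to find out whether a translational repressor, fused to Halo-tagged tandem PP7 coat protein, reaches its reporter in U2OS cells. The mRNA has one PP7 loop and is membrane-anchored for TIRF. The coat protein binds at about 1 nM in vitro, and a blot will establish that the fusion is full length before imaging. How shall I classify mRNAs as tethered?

A clipped fusion would be the usual fear, but the blot will cover that.

What I lack is a lifetime for the state I'm scoring. If it ends sooner than I suppose, an occasional look will undercount it. Anaplasma bacteria are undercounted in this way, because the compartments that mark infection begin emptying before the next-day count. Likewise, a bare mRNA might have just lost its repressor, and I'd wrongly call it untethered.

Without an effector, PP7 visits last about 3.6 s and keep recurring, however tight the binding in vitro. I suspect that my fusion is intermittent too, so I'll time it first, using about 1 nM ligand and frames every 0.3 s. If it is similar, I'll switch to 100 nM ligand and frames every 2 s for five minutes. One colocalisation of 8 s or more will count as recruitment, without implying constant occupancy.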